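Read a phage purification hastily, and you'll say that one density band and one particle shape mean one phage. But two phages can be alike in both respects, and it takes sequencing to count them. We don't know why such a pair stays together through repeated plaque picking.

Now take gasdermin D, a protein that is cut to make membrane pores. Infected macrophage-like cells can contain two fragments of nearly the same size, only one matching the pore former. Lump them together and you overstate activation. In both examples, the measurement is nearly blind to the difference that matters.

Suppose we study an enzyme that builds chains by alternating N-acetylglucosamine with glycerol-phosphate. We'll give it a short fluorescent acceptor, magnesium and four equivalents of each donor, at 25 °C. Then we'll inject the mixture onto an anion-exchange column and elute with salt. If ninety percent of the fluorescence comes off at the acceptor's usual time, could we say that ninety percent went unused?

Notice that we'd be turning the area at one position into the amount of one substance. Whenever relatives share that position, their signal gets added to its total. Our acceptor peak could be like the phage band, with a second population inside, and like the gasdermin measurement it would read too high. We'd be underestimating our enzyme.

Why might longer chains stay put? In the related galactose polymer, on CarboPac PA100, each neutral sugar pulls short chains earlier and each glycerol-phosphate pushes them later. Five or more repeats can nearly cancel out, and our donor supply allows only four on average. With a different sugar this is a suspicion, so test it. Run the reaction and the collected, desalted peak on 25% polyacrylamide, beside acceptor and known short products. Image the tag, then stain with Alcian blue and silver. If the peak opens into a ladder, abandon the ninety percent and score short extensions by gel.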